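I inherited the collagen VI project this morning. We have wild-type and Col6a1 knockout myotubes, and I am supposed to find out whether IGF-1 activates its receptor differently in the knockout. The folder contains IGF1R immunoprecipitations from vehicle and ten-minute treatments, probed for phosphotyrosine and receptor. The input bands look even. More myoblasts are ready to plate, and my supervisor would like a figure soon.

A quick phospho/total graph would treat every receptor in the lysate as though IGF-1 could reach it. Those even inputs don't tell me how much was on the surface. If the knockout exposed half as much receptor and activated it twice as strongly, I would wrongly report no effect.

So I need three sets of dishes per genotype: vehicle, IGF-1 and surface labeling. The last must stay unstimulated, since I want the pool before ligand pulls any inside. I'll apply impermeant biotin, quench, lyse and pull down with streptavidin. I also need a no-biotin dish and a cytosolic marker.

S will be captured IGF1R over transferrin receptor, provided that control holds steady. R will be phospho/total less vehicle, and T will be input receptor. I'll set wild type to one in each run, calculate R × T/S, and only then average.

My figure gets panels for R, S and the corrected index. I can't assume a shift, since the precedent is a single receptor system. If the surface fractions match, the correction will leave my answer unchanged.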